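To find a mutation that restores pollen fertility in sterile maize, geneticists look for what fertile relatives share. I've been reading why demanding it in every plant can eliminate the right gene. New restorers arise elsewhere in the genome, and each cross selects for them. The advice is to retain near misses and test the exceptional plants separately.

What I take from this is that a filter allowing no exceptions discards true candidates with untidy records, and the survivors look reassuringly neat.

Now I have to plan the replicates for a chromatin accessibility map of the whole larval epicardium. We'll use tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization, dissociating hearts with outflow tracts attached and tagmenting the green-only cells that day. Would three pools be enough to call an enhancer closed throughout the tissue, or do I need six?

"Green-only" allows no exceptions either. My counterpart to the rejected maize gene is the subset of ventricular epicardium that shows weak mCherry in these fish. Without it, every pool will probably over-represent the outflow tract, and an enhancer open mainly in the missing cells could look closed in all six. Unlike the maize exceptions, this signal has no known explanation, so I must judge the cells by where they sit.

Before fixing the number of pools, I'll examine individual confocal sections of intact, stage-matched hearts, distinguishing dim epicardial red from the muscle beneath, and count double positives in each region. If they're epicardial, they go into the sample. A pilot sort should give a double-positive fraction close to the imaged one, and few sarcomeric transcripts compared with cardiomyocytes. Then I'll start with three pools under that inclusive gate, and let their variation decide whether I need more.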